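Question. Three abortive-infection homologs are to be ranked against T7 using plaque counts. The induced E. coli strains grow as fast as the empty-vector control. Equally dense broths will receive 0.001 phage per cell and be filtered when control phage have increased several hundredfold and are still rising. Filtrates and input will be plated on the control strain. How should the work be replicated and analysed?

Model answer. Sluggish hosts could depress phage production, but these strains grow equally well. Ranking by plaques also suggests a readout that stays full while activity falls. On defended lawns, counts can understate protection, probably because a reduced brood still makes a plaque.

For that to happen, the defense must be acting during plaque formation. Here the lawn has none. The defense acts earlier, in broth, and a tenfold loss of progeny gives tenfold fewer plaques. The control has not plateaued, so inhibited phage have had no chance to catch up.

Ordinary replication therefore suffices. Run at least three biological replicates and calculate R, the final titer divided by input. Rank the homologs by mean log10(control R/defended R), and report the uncertainty.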